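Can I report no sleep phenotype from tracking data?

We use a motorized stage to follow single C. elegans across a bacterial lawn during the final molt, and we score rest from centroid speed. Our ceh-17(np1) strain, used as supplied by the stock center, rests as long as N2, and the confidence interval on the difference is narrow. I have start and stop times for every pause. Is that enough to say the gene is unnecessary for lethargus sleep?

Best answer: So far you can say that these two strains have similar rest totals. Your interval says nothing about what else differs between them, and that stock is known to contain fln-2(ot611). Once it is outcrossed, reduced lethargus quiescence appears. The masking is genetic, so it follows the worms onto any tracker.

Get fln-2 sequenced in your mutant, your N2 and whichever males you cross with. Backcross to a wild type that passes, and choose descendants homozygous for np1 that lack ot611. Track that line, the original and N2 in interleaved sessions with the same settings.

While the crosses grow, use your timestamps. Pair every sleep bout with the active period just before it, and model sleep length from active length, genotype and their interaction, with worm as a random effect. N2 should show a rising slope. The relationship is impaired in ceh-17 whether outcrossed or not, so you may already have a phenotype on disk.

Don't name fln-2 as the proven suppressor, though. Other variants leave during outcrossing, and you would need to put ot611 back by itself to settle that.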